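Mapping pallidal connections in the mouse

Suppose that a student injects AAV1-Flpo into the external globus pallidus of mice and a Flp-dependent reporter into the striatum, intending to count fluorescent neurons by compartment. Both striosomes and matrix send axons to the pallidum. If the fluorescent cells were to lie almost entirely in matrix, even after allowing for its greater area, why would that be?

This pattern is established in male rats at 7 × 10^12 vg/mL, where labeled cells mirror the matrix preference of pallidal boutons. Forward spread across synapses is the likely cause, although retrograde uptake favoring matrix would look identical.

Findings vary among laboratories, and mice need their own check. In separate animals, label boutons anterogradely and projecting neurons with FluoroGold from the same coordinates, then compare densities by compartment. If those maps differ and viral labeling follows the boutons, report putative recipients. Otherwise, trace the input by another technique.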